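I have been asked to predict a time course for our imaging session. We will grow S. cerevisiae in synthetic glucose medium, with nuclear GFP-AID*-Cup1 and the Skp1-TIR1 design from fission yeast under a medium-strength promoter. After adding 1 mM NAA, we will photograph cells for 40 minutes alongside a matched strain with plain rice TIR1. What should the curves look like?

My first guess would rest on an assembly argument and another species' success. Neither measures performance in this host, and an improvement with only that support can turn into a handicap when moved.

Here I would be assuming that attached Skp1 speeds things up. If I scheduled around that, I would stop filming while those nuclei were still glowing, and might discard a working strain.

In budding yeast the fusion is actually the slower receptor, for unknown reasons. I expect plain TIR1 to clear nuclei in roughly 20 minutes, starting about 30% dimmer because it leaks without auxin. The fusion should start near full brightness and need around two hours. I will image every few minutes initially, extend the session to three hours, and include the same reporter without a receptor to establish the true baseline.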